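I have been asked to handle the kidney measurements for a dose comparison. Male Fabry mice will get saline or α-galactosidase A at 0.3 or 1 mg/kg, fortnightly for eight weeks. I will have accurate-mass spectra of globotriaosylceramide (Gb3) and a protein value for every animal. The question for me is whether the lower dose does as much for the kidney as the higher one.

Normally I would compare totals, but equal totals won't show equivalent doses. About half will remain at either dose, because non-hydroxylated Gb3 falls while mono- and dihydroxylated Gb3 essentially stay put.

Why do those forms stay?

Nobody knows. They might be poor substrates, or lie beyond the enzyme's reach.

I'll report all three classes as percentages of saline controls. If the hydroxylated ones are plentiful and unchanged, I'll first try comparing doses on the non-hydroxylated sum. That may or may not separate them better, so I'll keep the total beside it.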